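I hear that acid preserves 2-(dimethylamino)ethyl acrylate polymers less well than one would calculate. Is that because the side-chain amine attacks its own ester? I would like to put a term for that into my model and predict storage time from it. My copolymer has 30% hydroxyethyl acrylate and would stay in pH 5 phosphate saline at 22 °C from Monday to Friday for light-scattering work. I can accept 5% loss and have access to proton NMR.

The effect is real, but its cause has not been established, so don't base a storage time on that mechanism. Going from pH 7.4 to 5 slows your copolymer's hydrolysis roughly tenfold, where simple base catalysis gives 250-fold. Separately, the reaction starts fast and tails off, probably because newly formed carboxylates repel hydroxide. An average over weeks would therefore flatter your first few days.

You can set the time without knowing the mechanism. Follow the released dimethylaminoethanol fraction x in your pH 5 buffer at 22 °C, starting as soon as the polymer dissolves. Take the initial slope of −ln(1 − x) against time as k1. Your conservative limit is −ln(0.95)/k1. Expect about three days, a rough figure because the early signal is so small, which means Friday is too late to count on.

Plan on fresh solutions on Monday and Wednesday. Check pH and NMR on a sample at the start and end of that two-day hold, and repeat with stronger buffer if pH shifts. Given two percentage points of NMR error, keep that schedule if loss is below 3%, and otherwise dissolve a fresh portion daily.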